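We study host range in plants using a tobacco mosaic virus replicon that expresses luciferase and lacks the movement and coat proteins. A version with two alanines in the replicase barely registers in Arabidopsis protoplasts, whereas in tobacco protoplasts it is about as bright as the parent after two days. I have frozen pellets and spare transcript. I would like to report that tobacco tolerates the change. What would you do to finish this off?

Use those pellets to find out which sequence the tobacco cells amplified. Plant viral polymerases are error-prone too, and selection operates inside a single protoplast. If parental sequence reappeared and took over, a badly impaired mutant would look healthy by luciferase. The evidence for this trap is limited and comes from animal cells, so test it directly in yours.

Extract RNA, digest residual DNA, and amplify the mutated region by RT-PCR, with a control omitting reverse transcriptase. Process the spare transcript in parallel. Read each substituted position on the Sanger chromatograms and calculate:

Parental fraction = parental peak height / sum of peak heights.

Anything under roughly 10 to 20 percent can escape detection. Leftover inoculum can also hide revertants, so follow up with a 4 to 72 hour time course and check that replicon RNA is well above a polymerase-dead control.

If the parental fraction grows, the change is costly in tobacco as well. Confirm that with a newly picked, verified clone, because trace parental contamination behaves identically. If both alanines remain, sequence overlapping amplicons to look for compensatory changes. Report tolerance only when the full sequence holds and the early rise matches the parent.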